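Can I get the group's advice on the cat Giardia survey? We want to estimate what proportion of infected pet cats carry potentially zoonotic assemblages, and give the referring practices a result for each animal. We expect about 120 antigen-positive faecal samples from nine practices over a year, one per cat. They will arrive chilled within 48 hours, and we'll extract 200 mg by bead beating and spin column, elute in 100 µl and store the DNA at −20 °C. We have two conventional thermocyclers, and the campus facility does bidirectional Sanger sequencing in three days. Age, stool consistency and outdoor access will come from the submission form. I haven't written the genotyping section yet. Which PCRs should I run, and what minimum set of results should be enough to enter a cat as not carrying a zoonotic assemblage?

The usual scheme is nested PCR and Sanger sequencing at beta-giardin, gdh and tpi, with assemblages A and B counted as potentially zoonotic and F as cat-adapted. Chilled transport and frozen DNA pose little threat to it, and bead beating deals with the cyst wall. These single-copy targets will probably fail in some antigen-positive samples, but failure is visible and can be reported as untypeable. The multicopy small subunit rRNA gene amplifies more readily, although the commonly used short fragment separates A from F poorly.

The harder problem is a successful result that misleads. A reference sequence represents one isolate, whereas a cat can carry several assemblages. General primers amplify these in competition, and Sanger reads typically miss a component below roughly 10 to 20 percent. A clean F trace can therefore conceal A or B. Reading both strands or adding loci does not reliably help, because the same majority can dominate each reaction. How often these cats have mixed infections is unknown, but both the prevalence estimate and the individual reports depend on a claim of absence.

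Cloning or deep sequencing could expose minor types at extra cost. Separate assemblage-specific reactions largely remove the competition and run on the existing thermocyclers. Their negatives need support, since a clean positive control lacks the faecal inhibitors and excess F DNA of a real sample. Each run should therefore include weak A and B controls prepared in an F-positive faecal extract, alongside that extract unspiked and a water blank. Because scarce templates can miss a tube by chance, the specific reactions should also be duplicated.

The plan is to run nested beta-giardin PCR with bidirectional sequencing, plus separate A-specific and B-specific nested tpi PCRs, on every sample. Sequence-confirmed A or B from any assay makes a cat positive. A negative entry requires a beta-giardin sequence of F or another host-adapted assemblage, together with negative duplicates for both A and B in a valid run, and should read "zoonotic assemblages not detected". Remaining cats are indeterminate and reported separately. Confidence in this rule is high, within the detection limit of a single stool sample.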